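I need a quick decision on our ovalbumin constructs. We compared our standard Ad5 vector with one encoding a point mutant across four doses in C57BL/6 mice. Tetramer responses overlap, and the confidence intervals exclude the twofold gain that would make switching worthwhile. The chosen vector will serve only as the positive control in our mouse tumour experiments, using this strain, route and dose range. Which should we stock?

Stock the standard vector and shelve the mutant. Strong adenoviral delivery can obscure differences between antigens, possibly because output per transduced cell stays high after dilution. That would call for a weaker format if you were choosing an antigen for another platform or for people. Your sole use is this vector in these mice, which is exactly what you measured, and your intervals already rule out the improvement you wanted. Choose a tested dose that gives a dependable response, titre the new batch, and carry on as planned.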